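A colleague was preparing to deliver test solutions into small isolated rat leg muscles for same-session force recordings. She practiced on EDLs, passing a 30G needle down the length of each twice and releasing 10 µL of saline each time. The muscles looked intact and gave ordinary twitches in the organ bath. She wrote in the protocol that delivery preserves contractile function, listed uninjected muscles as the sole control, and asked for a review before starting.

The twitch check cannot support that statement. This procedure can be expected to lower maximal specific force by around 30%, yet the loss may go undetected at 1 or 60 Hz. It comes from the punctures themselves, despite the needle's small cross-section, and this much saline adds nothing measurable. With only uninjected controls, she would blame her test solutions for the needle's damage.

She should repeat the check at 100–200 Hz with untreated, needle-only and vehicle groups, keeping handling times equal and the needle tracks uniform. Dividing needle-only force by untreated force isolates the puncture effect, while dividing vehicle by needle-only isolates the fluid effect. She can anticipate ratios near 0.7 and 1, respectively, though the supporting evidence is limited and her own values should take precedence. A second ratio well below 1 would call for a look at the solution and volume.

Each test solution should then be compared with vehicle, with absolute specific force reported. To preserve more strength, she should first try fewer or shorter passes.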